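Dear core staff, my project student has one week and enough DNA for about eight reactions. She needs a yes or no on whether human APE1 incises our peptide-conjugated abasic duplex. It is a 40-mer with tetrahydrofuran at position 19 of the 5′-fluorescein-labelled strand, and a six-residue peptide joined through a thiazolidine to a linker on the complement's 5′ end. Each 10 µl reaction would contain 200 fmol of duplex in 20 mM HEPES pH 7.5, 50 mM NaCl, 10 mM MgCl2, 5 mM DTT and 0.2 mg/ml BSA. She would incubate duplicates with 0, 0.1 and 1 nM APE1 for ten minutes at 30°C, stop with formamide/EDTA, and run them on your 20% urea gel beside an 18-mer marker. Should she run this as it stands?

I want to know first whether there is enough enzyme for a clear answer. The duplex is at 20 nM, so complete cleavage takes 20 turnovers at 1 nM APE1 and 200 at 0.1 nM. With a typical turnover of around one per second or faster on tetrahydrofuran, 600 seconds gives the higher dose roughly thirtyfold spare capacity. Even a substantially slowed reaction should show product. Both doses may go to completion, which is fine for a yes or no. The buffer is conventional, and BSA limits loss of dilute enzyme.

Could the peptide fall off and give me a yes for the wrong molecule? Thiazolidines can reopen, but most of the conjugate would have to disappear within ten minutes at pH 7.5 and 30°C to explain extensive cleavage. I see no reason to expect that, and DTT has no disulfide linkage to reduce here. The attachment is also about 21 base pairs, or 7 nm, from the lesion, well outside the enzyme's footprint, so I expect incision.

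Could the gel mislead me? APE1 cuts immediately 5′ of position 19, giving a labelled 18-mer that separates easily from the 40-mer. The peptide is on the unlabelled strand and should not shift either band once denatured. A 10% conversion gives 20 fmol of fluorescein, within reach of a typical gel scanner. Tetrahydrofuran resists the β-elimination that breaks natural abasic sites, and the enzyme-free lanes will show any existing fragments. Exonuclease trimming of the product would still mean incision had occurred.

An unconjugated duplex would matter for comparing rates, but an enzyme-dependent band at the expected position answers her question by itself. The design uses six reactions and leaves about two for a repeat.

Yes, she should run it as it stands. I am confident it will give a readable answer, most likely a positive one.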